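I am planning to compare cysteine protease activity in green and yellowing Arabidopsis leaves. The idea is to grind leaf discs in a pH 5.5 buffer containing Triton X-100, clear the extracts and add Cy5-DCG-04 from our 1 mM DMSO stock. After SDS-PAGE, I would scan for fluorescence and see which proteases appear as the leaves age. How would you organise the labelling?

Start by giving the probe 1 h in 10 mM NaOH and 10% DMSO. Combine 8 µl of water, 1 µl of your stock and 1 µl of 100 mM NaOH, which gives 100 µM probe.

The usual Cy5-DCG-04 is an ethyl ester. In Triton extracts of ring-stage malaria parasites, only a few of the proteins it labels are active cysteine proteases, and base treatment improves its specificity. That benefit is unproven in plants, but stray bands in your samples could be mistaken for proteases of ageing leaves, so begin with treated probe and check it on your first gel.

For each leaf type, prepare four portions: treated and untreated probe, each with and without a 30 min preincubation in 10 µM ALLN. Label at 1 µM for 1 h at room temperature and pH 5.5, and load equal protein. Confirm that treatment preserves the ALLN-sensitive bands while weakening the others. Unless the untreated ester is already clean, carry on with treated probe once it passes that check, and score only bands that ALLN abolishes.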